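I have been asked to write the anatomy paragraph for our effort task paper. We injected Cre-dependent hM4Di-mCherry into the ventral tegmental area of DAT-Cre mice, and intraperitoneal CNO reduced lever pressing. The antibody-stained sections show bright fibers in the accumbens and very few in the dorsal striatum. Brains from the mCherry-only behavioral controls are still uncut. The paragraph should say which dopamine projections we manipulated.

A quick draft would call this an accumbens-selective manipulation, and that could overstate its specificity. My stain shows where the receptor accumulates. Dorsal axons could carry too little to detect, even with antibody, and still lose output when CNO inhibits their cell bodies.

So I need to cut the control brains, whose unfused mCherry fills axons. First I will check that serotype, promoter, titer, volume, coordinates and expression time were comparable. Then I will confirm that similar midbrain populations are labeled, looking especially for nigral spread, and stain and image matched striatal sections identically.

If unfused mCherry reaches further, I will report that whole territory as potentially affected. If the maps agree, I can claim preferential accumbens targeting. The evidence for this mismatch is qualitative, so there is no correction factor to use in place of looking. Calling the dorsal striatum spared would require measuring dopamine release there with and without CNO.

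For now I will write: "Receptor labeling was dense in the accumbens and sparse dorsally, but inhibition may have extended to both projections."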